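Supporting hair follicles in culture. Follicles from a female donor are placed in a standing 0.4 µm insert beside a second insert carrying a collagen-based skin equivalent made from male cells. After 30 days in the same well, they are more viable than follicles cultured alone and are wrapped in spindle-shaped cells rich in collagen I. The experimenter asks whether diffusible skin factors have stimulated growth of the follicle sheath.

The wrapping may have come from the skin equivalent. Its fibroblasts can enter an adjacent insert in around three weeks, and neither shape nor collagen I distinguishes them from sheath cells. This observation is qualitative and inconsistent across laboratories, so test it locally. Image the follicles undisturbed, then probe sections, wrapping included, for the Y chromosome. Use skin equivalent as the positive control and unexposed follicles as the negative. State the proportion of affected wells and reassess viability without them. Unless separation is confirmed, the benefit cannot be called contact-independent.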